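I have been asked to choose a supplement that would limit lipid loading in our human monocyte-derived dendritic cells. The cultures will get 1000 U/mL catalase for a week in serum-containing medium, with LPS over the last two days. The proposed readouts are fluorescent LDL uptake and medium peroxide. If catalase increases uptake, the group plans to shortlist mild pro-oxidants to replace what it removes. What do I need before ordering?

That shortlist assumes the cells run short of oxidants. Under this regimen, though, the medium loses about a third of its H₂O₂ while the oxidant signal inside gains around 60%. Internal oxidants contribute to the high LDL uptake, and the antioxidant MitoQ reduces it. I could be shopping for compounds that push the wrong way.

My leading explanation for the signal is extra oxidant production, which might reflect either cells making up for lost peroxide or a macrophage-like turn induced by catalase or an impurity. I'll include inactivated enzyme and check the stock for endotoxin.

For each donor I need cultures with and without catalase, each divided among vehicle, 20 nM MitoQ and 10 µM diphenyleneiodonium. On day 7 I'll assay the supernatant with Amplex and measure CellROX, LDL uptake and viability in the cells. A useful lead must bring down both the oxidant signal and the uptake while leaving the cells alive.

I'll hold the pro-oxidant order and make MitoQ our first candidate.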